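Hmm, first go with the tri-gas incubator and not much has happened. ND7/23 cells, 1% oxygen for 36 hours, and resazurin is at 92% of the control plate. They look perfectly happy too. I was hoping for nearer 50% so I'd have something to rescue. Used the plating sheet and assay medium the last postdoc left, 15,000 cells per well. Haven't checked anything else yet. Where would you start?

I'd start with the glucose and serum in that assay medium. ND7/23 cells are usually grown in high-glucose DMEM (25 mM), and many lines live comfortably on glycolysis at 1% oxygen, so your result may be perfectly normal.

1. Check the recipe, then try 0, 1, 5.5 and 25 mM glucose without pyruvate, keeping serum constant. Rinse once before switching, and read separate plates at 6, 24 and 48 hours with matched air controls. If the recipe has little or no serum, also try 10% at 5.5 mM glucose, out to 72 hours. Serum starvation can blunt hypoxic injury, probably by saving ATP on protein synthesis, but it worsens injury in some lines, so compare both.

2. Try 15,000 and 30,000 cells per well on those plates, assuming they are 96-well. Denser cultures exhaust their medium sooner. Hold the volume at 100 µL and fill the edge wells with PBS.

3. Verify the oxygen with an independent meter, or look for HIF-1α in cells lysed immediately. Pre-equilibrate medium overnight and keep the door shut, since fresh medium takes hours to lose its oxygen.

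4. Add LDH or propidium iodide, because resazurin measures metabolism rather than death. Run the resazurin in the same fresh medium for every well.

Choose the condition that gives 40 to 60% death with healthy air controls, and repeat it before trying a rescue. If they still shrug it off, move to 0.1 to 0.2% oxygen or an anaerobic pouch, starting with 4 to 8 hours without glucose followed by overnight reoxygenation in normal medium.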